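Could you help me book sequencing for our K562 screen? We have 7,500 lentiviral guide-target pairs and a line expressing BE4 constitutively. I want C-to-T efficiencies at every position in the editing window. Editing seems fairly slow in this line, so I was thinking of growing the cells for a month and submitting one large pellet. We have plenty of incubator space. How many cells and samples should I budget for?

Budget for fourteen samples, with your main harvests on days 10, 14 and 17. Waiting a month could cost you signal. From about week three, editing can decrease and replicates can disagree, perhaps because cells with little BE4 activity overgrow the others. Bigger flasks will not prevent that.

1. Set up two independent infections, each with about six million infected cells, or 800 per construct.
2. Collect on days 3, 6, 21 and 27 as well. The evidence for this schedule is narrow, so confirm it in your stock.
3. For guides reaching 100 reads in every sample you compare, graph mean editing at positions 4–8 and correlate replicates and days.
4. Use the run of days where editing is near its top and the samples agree. Leave out late pellets if either measure slips.
5. Within each infection, divide summed edited counts by summed total counts over that run, per guide and position. Inspect correlations and mean squared differences before merging.
6. Sequence guides with their targets in an early pellet, and divide each estimate by its correctly paired fraction to account for recombination.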